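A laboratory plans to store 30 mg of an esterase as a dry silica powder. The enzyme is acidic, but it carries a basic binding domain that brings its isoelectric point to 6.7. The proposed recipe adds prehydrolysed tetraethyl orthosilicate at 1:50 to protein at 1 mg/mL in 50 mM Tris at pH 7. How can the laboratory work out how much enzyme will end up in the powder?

Begin with what the solid contains. Its mass is the sum of silica, protein, water and salts, so more solid need not mean more protein.

The protein itself must end up in the pellet, the supernatant or the wash. Writing C for concentration and V for volume, and neglecting losses to the tube, we obtain:

Fraction captured = 1 − (C_supernatant × V_supernatant + C_wash × V_wash) / protein mass added.

This fraction cannot be assumed to be high. An acidic antigen and its fusion to a basic domain can give essentially no filterable powder in Tris, and magnesium adds precipitate while leaving most of that fusion behind. Both are almost fully captured in 50 mM glycine at pH 7.4. The esterase may behave differently, so evaluate the fraction in each buffer.

Prepare duplicate 1 mL reactions and protein-free blanks, and record the reaction pH. After one hour, centrifuge at 14,500 × g and wash with 200 µL of water. Measure both volumes, and read both blank-corrected concentrations against buffer-matched standards.

Keep Tris if it captures the esterase and the enzyme is released intact. If glycine captures what Tris leaves behind, confirm retention on a 0.7 µm filter and activity after release, then scale up in glycine at the recorded pH.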